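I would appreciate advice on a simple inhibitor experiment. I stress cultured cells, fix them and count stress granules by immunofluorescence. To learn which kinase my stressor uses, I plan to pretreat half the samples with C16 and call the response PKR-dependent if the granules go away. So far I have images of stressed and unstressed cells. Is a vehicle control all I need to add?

You also need HuR staining and a phospho-eIF2α blot. C16 pretreatment (5 μM, one hour) can largely prevent granules without reducing eIF2α phosphorylation, even when the stress uses another kinase. As with actinomycin D, suppression comes with HuR and TIA-1 entering the cytoplasm.

Measure each cell's mean nuclear over mean cytoplasmic HuR intensity, with drug alone and with drug plus stress. If this falls below vehicle while phosphorylation persists, withhold your conclusion and deplete PKR genetically. Read HuR as a warning sign, since the association comes from one cell line and causation is unproven.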